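When does a difference between two cells stop being visible? Stimulate T cells through a strong receptor or a weak one, and at four hours the strong one has induced more of the activation marker CD69. By morning the marker has approached its ceiling, and they can look alike.

Or take monkey blood cells making interferon. We stain it by trapping it inside them, but if we set the trap late, a brief response has already escaped and seems never to have happened. Each assay looks after the informative period.

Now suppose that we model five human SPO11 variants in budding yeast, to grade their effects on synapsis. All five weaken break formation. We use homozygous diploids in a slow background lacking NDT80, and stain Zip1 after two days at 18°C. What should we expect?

Again we read once, long after the trigger, when early differences may be gone. The T cells are the closer match, with weak Spo11 as the weak receptor, probably adding breaks throughout the arrest. So expect some variants to look too mild. But you have to know a further fact: arrest takes certain severe alleles from rare partial synapsis to some complex in nearly every nucleus, and barely assists others. Even the order is unsafe.

To grade them, restore NDT80 and run time courses around 30 hours. Harvest each at peak prophase, let Red1 staining identify the right stage, and score Zip1 in at least 100 Red1-positive nuclei.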